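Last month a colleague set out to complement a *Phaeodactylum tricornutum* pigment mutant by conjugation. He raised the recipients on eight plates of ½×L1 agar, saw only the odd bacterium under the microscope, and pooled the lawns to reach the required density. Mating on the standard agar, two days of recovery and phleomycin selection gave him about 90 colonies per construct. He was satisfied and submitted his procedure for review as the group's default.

I recommend one revision before we adopt this. Make the growth plates with 50 mL LB per litre of ½×L1 agar, replacing that volume of water, and harvest after four days. Although the diatoms grow by photosynthesis alone, this supplement should let about four plates do the work of his eight. It should also roughly double colony numbers at unchanged cell density. The odd bacterium is acceptable, provided he keeps looking for overgrowth. Generality across strains is uncertain, so he should confirm the gain by mating equal numbers of mutant cells from each medium.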